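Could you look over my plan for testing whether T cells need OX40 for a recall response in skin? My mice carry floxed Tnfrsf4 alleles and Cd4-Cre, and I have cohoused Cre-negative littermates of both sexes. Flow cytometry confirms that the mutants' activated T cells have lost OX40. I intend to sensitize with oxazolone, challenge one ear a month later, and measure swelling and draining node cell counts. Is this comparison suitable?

Yes, it is. Skin experiments become ambiguous when the driver is the OX40-Cre knock-in, which recombines in epidermis and hair follicles as well as T cells. Those studies call for marrow chimeras or T cell transfer. In your mice, OX40 is the gene being removed and Cd4 drives Cre, so that problem does not arise.

Go ahead with intact littermates. Match age and sex, treat the opposite ear with vehicle, and measure blind to genotype. Include Cre-only controls as usual, and remember that Cd4-Cre deletes in both CD4 and CD8 T cells.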